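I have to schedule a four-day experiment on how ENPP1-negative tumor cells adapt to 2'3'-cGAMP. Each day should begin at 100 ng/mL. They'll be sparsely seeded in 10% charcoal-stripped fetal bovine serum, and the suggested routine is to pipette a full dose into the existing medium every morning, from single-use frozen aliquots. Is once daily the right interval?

Repeated thawing of the stock isn't an issue with single-use aliquots.

What I should question is the clearance rate behind this schedule, which seems borrowed from the untreated form of a treated reagent. An enzyme's activity needn't come through processing just because most proteins do. And where expected clearance is missing, repeated additions pile up.

Topping up makes sense in ordinary serum, where ENPP1 consumes cGAMP. Without that loss, I could approach 400 ng/mL on day four and mistake a rising dose for growing sensitivity.

Stripped serum can lack this activity, though the reason isn't known, and my cells bring no ENPP1 of their own. Most of each dose should still be there the next morning. I'll keep the daily interval, but replace the whole medium with a fresh 100 ng/mL preparation each time. Only one product underlies that expectation, so first I'll compare zero and 24-hour samples from wells with and without cells, diluted equally, to see whether our lot holds the concentration between changes.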